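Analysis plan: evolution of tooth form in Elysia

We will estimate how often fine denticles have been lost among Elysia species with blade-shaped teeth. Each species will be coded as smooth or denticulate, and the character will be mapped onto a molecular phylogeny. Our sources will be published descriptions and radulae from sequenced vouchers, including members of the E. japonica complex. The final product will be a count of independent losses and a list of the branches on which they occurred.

Every inferred loss depends on a score of smooth, so most of our effort will go into verifying those scores. A representative tooth is insufficient because a single Elysia aowthai radula can carry both smooth and finely denticulate edges. An older, descending tooth can show denticles when the active tooth appears to have none, although that pattern comes from very little material and its frequency is unknown. The variation is unexplained. It has not been established in other Elysia, so we will check each species ourselves.

1. We will dry and gold-coat the radulae and examine them by scanning electron microscopy at 15 kV, since light microscopy shows fine denticles poorly or not at all.
2. We will take an overview of each radula and number its teeth relative to the active tooth.
3. We will compare the active cutting edge with those in the descending limb.
4. If these all appear smooth, we will inspect every visible, clean, intact edge in both limbs and record our coverage. Unused ascending teeth will not serve as a shortcut, because denticles are reported to occur irregularly.
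5. One clearly denticulate tooth will establish that an animal makes denticles. Where smooth teeth accompany it, we will report and illustrate both states with their positions.
6. Published scores of smooth that rest on light microscopy or one tooth will be treated as unconfirmed unless we can examine material.
7. Within the E. japonica complex, and in any other taxon showing variation within individuals, species assignments will draw on tooth tips, pericardium, dorsal sinuses and DNA as well as denticulation.

A false score of smooth could add a loss that never occurred. We will therefore map mixed radulae as having denticles, enter unconfirmed records as unknown, and code smooth only after the survey of both limbs.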